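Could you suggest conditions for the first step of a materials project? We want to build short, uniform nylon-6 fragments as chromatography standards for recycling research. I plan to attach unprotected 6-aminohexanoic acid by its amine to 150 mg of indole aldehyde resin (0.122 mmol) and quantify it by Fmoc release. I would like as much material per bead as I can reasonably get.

Form the imine over plenty of 3 Å molecular sieves in 3:2 acetic acid/methanol, and take the sieves out before reducing. The acid dissolves your monomer, which the usual THF or dichloromethane does poorly. Don't substitute trimethyl orthoformate for fear of acid damaging the sieves, because your loading would be roughly threefold lower.

On the first day, dissolve 319 mg of the amino acid (2.43 mmol) fully in 7.5 mL of glacial acetic acid. Add this to the resin and 5 g of sieves in 5 mL of anhydrous methanol. Shake the tube lying flat at 37 °C for 18 hours.

On the second day, transfer the suspension away from the sieves, cycling the supernatant back to collect leftover resin. In a hood, add 229 mg of NaBH3CN in 2.5 mL of anhydrous methanol. Stir for 18 hours at room temperature with a vent, since hydrogen comes off and HCN can too.

On the third day, drain into cyanide waste, along with enough methanol washes to remove every trace of dust. Then go straight on to Fmoc protection and your assay.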